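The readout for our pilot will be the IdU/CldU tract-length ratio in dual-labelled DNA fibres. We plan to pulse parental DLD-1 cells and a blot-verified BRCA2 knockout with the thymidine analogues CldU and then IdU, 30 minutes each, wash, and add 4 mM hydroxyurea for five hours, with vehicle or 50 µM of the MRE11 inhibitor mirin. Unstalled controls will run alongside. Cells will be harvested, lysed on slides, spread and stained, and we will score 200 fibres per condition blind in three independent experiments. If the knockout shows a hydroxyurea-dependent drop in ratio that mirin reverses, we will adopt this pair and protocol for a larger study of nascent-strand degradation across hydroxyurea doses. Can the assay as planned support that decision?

So what we actually measure is how much second label remains relative to the first on the same fibre. IdU is the newest DNA, nearest the stalled fork, so degradation should shorten it first and lower the ratio. What else could do that? The knockout might simply replicate more slowly, but that shortens both tracts, and any built-in imbalance in labelling or staining will show in your unstalled controls.

Could mirin fake a rescue by changing fork speed? It arrives after both pulses and the wash, so it can't affect synthesis during labelling. A little residual IdU might be incorporated as forks stall, but 4 mM hydroxyurea should keep that small, and mirin would have to increase it substantially to mimic protection. Random breakage during spreading shouldn't track genotype, hydroxyurea and mirin together across three blinded experiments either.

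Now, could degradation be there and go unseen? Forks that lose all their IdU drop out of the dual-labelled set, and very short losses fall below optical resolution. Both would tend to understate the effect rather than create the pattern you require. Thirty minutes should give tracts of tens of kilobases, so there's room to see substantial shortening, and 200 fibres per condition in each experiment is reasonable for that.

I do wonder about DLD-1 being mismatch-repair deficient, and whether this particular knockout has adapted in culture. But if either prevents degradation, the pilot will fail your criterion and you won't adopt the pair, which is its job. Mirin isn't perfectly specific, and one pair can't exclude clonal differences, though those limit claims about mechanism more than your choice of a working assay. Lower hydroxyurea doses may let forks keep moving, but with the label washed out, that synthesis should be largely invisible.

Yes, the assay can support that decision, so run it as planned.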